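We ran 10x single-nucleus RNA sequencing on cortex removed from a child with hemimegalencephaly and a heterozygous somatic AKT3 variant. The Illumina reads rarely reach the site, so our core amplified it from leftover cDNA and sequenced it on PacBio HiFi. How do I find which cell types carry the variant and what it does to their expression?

An accurate read can still come from a spurious molecule, such as a PCR chimera, so barcode matching and consensus may overcall mutants even with HiFi.

Genotype twice. For permissive calls, require only a retained nucleus's barcode. For strict calls, also require that barcode and UMI pair among the Illumina AKT3 reads. Identify carrier types from strict calls alone, then use the more numerous permissive calls to compare expression within those types. Should mutant microglia survive strict calling, test their DNA before discarding them, since labs disagree about their involvement in dysplastic cortex.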